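When does a marker stop identifying a cell? In fly embryos, Eagle is traditionally assigned to four neural stem cells in each half-segment. Thoracic segments hide a fifth, which is mistaken for its neighbour until a second marker, Msh, separates them. The staining is real, but the list of cells that stain was incomplete. Any such list can fail beyond the territory first surveyed.

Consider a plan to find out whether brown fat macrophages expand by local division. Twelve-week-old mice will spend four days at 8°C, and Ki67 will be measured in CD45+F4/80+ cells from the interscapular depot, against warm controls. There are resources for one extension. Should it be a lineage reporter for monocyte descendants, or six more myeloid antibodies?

Both options build on a population defined by one antigen during remodelling. Under such conditions, unrecognised cells can join the group and contribute to everything measured in it. The cold depot is the counterpart of the thorax, and F4/80 of Eagle. The extra cell is the monocyte-derived dendritic cell, whose contribution would make macrophage division look too high.

These F4/80+ cells make up roughly half of the depot's dendritic cells after four days of cold. Transcript evidence, still unconfirmed by flow, places cycling mainly in dendritic cells, so the accumulating macrophages are probably recruited. A monocyte reporter would label both and leave the confusion intact.

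Choose the antibodies, because identity must precede origin. With eosinophils and monocytes excluded, define macrophages as CD64+MerTK+. Identify the remaining dendritic cells with CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. Back-gate the Ki67+ cells onto these markers, and confirm with a two-hour EdU pulse on day three or four.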